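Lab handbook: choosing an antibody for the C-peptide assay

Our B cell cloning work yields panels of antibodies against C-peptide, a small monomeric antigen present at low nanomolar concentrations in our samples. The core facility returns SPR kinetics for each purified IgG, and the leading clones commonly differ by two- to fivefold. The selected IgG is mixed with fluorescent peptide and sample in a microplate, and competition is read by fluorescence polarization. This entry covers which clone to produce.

The antibody remains a soluble IgG in the finished assay, so its SPR affinity is an appropriate guide. Close rankings need retesting on B cells when the antibody is destined to be a membrane receptor, where capture and retention can differ. This assay involves no such change of format, and ordinary selection applies.

1. Inspect the SPR fits and replicates, and check that the concentrations bracket the KD. A small lead is useful only if it exceeds measurement error.
2. Shortlist the clones with the lowest reliable KDs. Tight binding lets you use less antibody and detect less peptide.
3. Titrate each shortlisted IgG against a fixed, low concentration of fluorescent peptide in assay buffer. This confirms that the label permits binding and gives a usable polarization change.
4. Run a standard curve with unlabeled C-peptide, and test proinsulin alongside it. These establish the working range and reveal cross-reactivity.
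5. Produce the tightest binder that passes those checks. It has now been tested in the form in which it will be used.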